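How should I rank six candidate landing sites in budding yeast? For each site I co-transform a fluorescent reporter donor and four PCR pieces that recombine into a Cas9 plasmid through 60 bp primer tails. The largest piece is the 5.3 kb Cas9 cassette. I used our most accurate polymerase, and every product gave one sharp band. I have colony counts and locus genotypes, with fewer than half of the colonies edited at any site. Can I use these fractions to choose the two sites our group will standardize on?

First establish that your Cas9 piece can assemble. Your fractions reflect both how well each site is edited and how often cells build a working plasmid.

A long PCR product can run at the expected size while lacking intact ends. An entire overlap is only about 1% of your cassette, so neither a routine gel nor absorbance would reveal its loss. Yeast can circularize the marker and origin without it, giving unedited colonies that never had Cas9.

1. Order primers of about 20 nucleotides matching the outermost bases of each fragment's overlaps. Your long tailed primers will not do, because they would rebuild anything missing.
2. Re-amplify each purified, diluted fragment with its short pair. Include a no-template reaction and, if you have one, a correctly assembled plasmid.
3. Suspect incomplete ends when the plasmid amplifies and the fragment does not. If neither amplifies, troubleshoot the reaction. A pass means only that some molecules are intact.
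4. Remake any failing piece from its original template with a different polymerase, such as PrimeSTAR GXL, and retest. This is the step that matters most, so try it before padding primers or splitting the cassette. Accept somewhat lower fidelity, and sequence any plasmid you will reuse.
5. Transform about 50 fmol of each verified plasmid piece with 500–1000 ng of donor, using the same Cas9 preparation for all six sites.
6. Calculate edited colonies divided by all colonies genotyped at each site.
7. Run PCR across every plasmid junction in unedited colonies. If the two junctions flanking one piece are repeatedly absent, remake that piece.

Rank the sites on these new fractions, expecting some unedited background to remain. The evidence for this failure is narrow, and truncation has been inferred from PCR alone, so let your own end tests decide which enzyme to use.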